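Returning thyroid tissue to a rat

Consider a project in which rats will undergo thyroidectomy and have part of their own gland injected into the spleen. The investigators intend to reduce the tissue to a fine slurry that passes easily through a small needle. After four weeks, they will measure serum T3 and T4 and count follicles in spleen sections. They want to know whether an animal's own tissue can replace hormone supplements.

A slurry seems attractive because oxygen has less distance to travel. Yet with genetically matched mouse thyroid in spleens moved under the skin, 0.2 mm pieces given through a fine needle disappear within a month, while 0.5–0.7 mm pieces given through wider needles survive. Cutting damage or delivery could be responsible. Results differ between labs, and these grafts are both autologous and in another species, so the mouse pattern is a reason to run a pilot.

1. If following the mouse procedure, move the spleen under the skin one week beforehand, preserving its vessels. Relocation is not known to aid survival.
2. Prepare 0.7 mm pieces for one group and 0.2 mm pieces for another. The larger size is a practical limit for the mouse spleen, and is not established as an optimum.
3. Match tissue mass and volume between groups. The mouse recipe is 1.5 mg in 75–100 µL of 0.75% hyaluronic acid, a carrier not shown to improve survival. The dose needs checking for rats.
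4. Inject both sizes through the same 20G needle. This is the essential control, because changing the needle would confound size with delivery. If bleeding occurs, first try 0.5 mm pieces and 23G, using that gauge in both groups.
5. Examine some spleens on day one. Missing pieces indicate trouble with delivery or retention.
6. At four weeks, measure T3 and T4 in the remaining rats. A fall after splenectomy identifies the graft as their source.
7. Cut serial sections, count intact follicles every 50–75 µm, and inspect the graft centers.

Loss of only the small pieces after successful delivery implicates size, while similarly high counts permit fine mincing with that needle. Necrotic centers favor smaller pieces, since diffusion still limits thick tissue.

Begin with 0.7 mm and 20G as the provisional choice, and let the rat pilot settle the final protocol.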